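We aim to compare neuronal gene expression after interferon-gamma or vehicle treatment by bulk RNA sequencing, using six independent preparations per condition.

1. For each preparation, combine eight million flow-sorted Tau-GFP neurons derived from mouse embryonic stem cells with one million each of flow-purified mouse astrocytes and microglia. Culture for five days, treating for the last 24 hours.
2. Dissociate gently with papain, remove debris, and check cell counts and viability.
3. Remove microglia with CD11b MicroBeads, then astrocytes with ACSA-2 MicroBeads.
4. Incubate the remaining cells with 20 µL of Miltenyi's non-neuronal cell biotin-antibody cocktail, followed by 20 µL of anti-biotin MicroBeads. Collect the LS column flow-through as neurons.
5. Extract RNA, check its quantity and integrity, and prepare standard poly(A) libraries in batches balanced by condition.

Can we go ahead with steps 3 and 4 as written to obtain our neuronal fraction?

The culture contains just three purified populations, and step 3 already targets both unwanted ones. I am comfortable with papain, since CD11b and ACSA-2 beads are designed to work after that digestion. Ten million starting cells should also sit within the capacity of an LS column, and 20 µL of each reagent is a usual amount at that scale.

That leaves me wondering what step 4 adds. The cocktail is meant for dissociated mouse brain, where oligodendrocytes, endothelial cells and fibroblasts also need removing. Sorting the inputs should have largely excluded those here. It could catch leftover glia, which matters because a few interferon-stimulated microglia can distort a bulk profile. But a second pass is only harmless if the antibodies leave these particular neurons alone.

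That would be a real concern if the cells came from another species, or were an unsorted differentiation rich in progenitors with glial surface antigens. These are mouse cells already selected for a neuronal marker and cultured for five more days, and the cocktail is designed to spare mouse neurons. I therefore expect them to pass through, which makes a second chance to catch stimulated glia worth having.

Nor does the separation need anything added. Endothelial cells or oligodendrocytes can slip past the cocktail in adult brain preparations, though results vary between laboratories, so with tissue you would check for them and consider CD31 or O4 beads. A culture assembled from these three purified populations gives those beads essentially nothing to remove.

Yes, run steps 3 and 4 as written and collect the flow-through as your neuronal fraction. When you check the RNA, a routine RT-qPCR for Aif1 and Gfap against Map2 will document that glial carryover is low in both conditions.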